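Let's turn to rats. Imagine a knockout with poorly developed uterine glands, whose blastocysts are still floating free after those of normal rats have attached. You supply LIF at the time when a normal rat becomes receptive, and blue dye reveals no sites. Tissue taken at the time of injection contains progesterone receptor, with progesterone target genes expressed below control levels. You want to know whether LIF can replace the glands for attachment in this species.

You can't tell yet, because you dosed by the healthy rat's clock. A uterus that responds faintly to progesterone may become ready later, and LIF given beforehand can fail. Follow the progesterone targets daily and inject when they reach receptive control levels, keeping a vehicle group. If embryos attach but decidualize badly, test longer priming by inducing diapause under progesterone, then giving estradiol and LIF. In mice, the shift can be from day 4 to day 5, but that evidence covers one genotype. Establish the rat's timing and doses yourself.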